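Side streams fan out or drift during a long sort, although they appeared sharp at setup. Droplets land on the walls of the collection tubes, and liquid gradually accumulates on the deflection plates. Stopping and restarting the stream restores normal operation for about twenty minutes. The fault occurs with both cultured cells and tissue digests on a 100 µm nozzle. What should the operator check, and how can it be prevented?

The likeliest cause is an unstable droplet breakoff from deposits at the nozzle or air in the fluidics, both of which a restart can temporarily clear. Wet plates then worsen the spray. Watch the breakoff while running sheath alone for 30 minutes, since failure without cells points to the instrument.

1. Clean the nozzle first, especially if the drop image is lopsided. Sonicate it if permitted, inspect the seal, and reseat it dry. Swapping in a spare is the quickest test.
2. If the breakoff jumps, purge the sheath filter, check fittings for leaks and debubble the flow cell.
3. If it creeps steadily, check for pressure or temperature drift. Fill the tank the night before, run the stream for 30 to 60 minutes before setup, and enable automatic breakoff tracking.
4. If it fails only with cells, filter through 35 to 40 µm just before sorting, add DNase to sticky samples, dilute to around 5 million cells per ml and lower the flow rate.

With the voltage off and aerosols cleared, wash the plates with distilled water and dry them fully, because salt residue makes the fault return. Check that the waste stream is centred and draining, and repeat the drop delay calibration.

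If it persists with a spare nozzle, ask an engineer to check the pressure regulator, waste aspiration and charging circuit.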